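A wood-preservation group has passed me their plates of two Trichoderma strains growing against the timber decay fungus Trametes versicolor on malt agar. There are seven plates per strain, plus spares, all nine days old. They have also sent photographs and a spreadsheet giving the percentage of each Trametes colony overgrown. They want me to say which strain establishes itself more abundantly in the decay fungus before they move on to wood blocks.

The same covered area can hold very different amounts of Trichoderma, since it can grow densely or slip beneath a colony along the agar. I don't know its route into Trametes, so I will section the spares vertically.

What matters most is taking everything inside each Trametes outline, including the overgrowth and the layer touching the agar. I will weigh, freeze and homogenize each harvest, then extract a weighed portion. For absolute qPCR, I need primers that ignore Trametes DNA and amplify a single-copy target in both strains. I will also check efficiency and inhibition.

Tenfold standards give me Cq = a + b × log10(copies). My colony total is then 10^((Cq − a)/b) × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). With plates as replicates, a difference d in mean log10 totals means a 10^d-fold difference.

I should note sporulation, because spores add DNA, as dead cells do. Whether the heavier colonizer protects timber remains a question for the wood blocks.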